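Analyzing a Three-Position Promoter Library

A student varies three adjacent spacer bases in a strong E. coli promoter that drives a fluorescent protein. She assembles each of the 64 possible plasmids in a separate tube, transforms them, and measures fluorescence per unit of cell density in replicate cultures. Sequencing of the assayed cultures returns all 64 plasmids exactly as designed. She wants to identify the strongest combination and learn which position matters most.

She can rank the variants directly. With strong promoters, cloning sometimes eliminates the most active sequences, even under weak translation, so that survivors understate the maximum and overrepresent dampening motifs. Comparing yield and composition with low-activity and promoterless libraries exposes that loss. Here, however, every possible variant was recovered intact, so nothing is missing.

She should subtract autofluorescence, rank the replicate means with confidence intervals, and retest the leaders. An analysis of variance on log fluorescence, with the three positions as factors, will show which explains the most variation.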